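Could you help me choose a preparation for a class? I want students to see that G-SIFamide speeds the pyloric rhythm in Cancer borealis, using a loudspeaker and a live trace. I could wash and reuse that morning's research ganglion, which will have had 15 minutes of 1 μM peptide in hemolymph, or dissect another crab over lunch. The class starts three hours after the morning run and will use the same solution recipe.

Reuse means challenging tissue a second time, and responses often shrink on repetition. Your morning application should indeed leave the ganglion largely unable to produce a gastric mill rhythm to the peptide, even after three hours of washing.

For that to mislead anyone, however, the conclusion must depend on the response that is lost. Your students only need to see the pyloric rhythm speed up, and it still does so in a previously exposed ganglion.

Keep the morning preparation and spare the crab. Wash it in saline, let the class hear the baseline in hemolymph alone, and then add the peptide.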